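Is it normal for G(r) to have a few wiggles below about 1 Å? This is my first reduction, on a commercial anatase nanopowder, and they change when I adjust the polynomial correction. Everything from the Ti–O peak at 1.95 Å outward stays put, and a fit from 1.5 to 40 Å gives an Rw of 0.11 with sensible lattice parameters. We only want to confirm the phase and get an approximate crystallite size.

Yes, that's normal, and your reduction sounds fine. There are no real interatomic distances below 1 Å in anatase. That region collects slowly varying errors left by the corrections, so it is expected to move when you adjust the polynomial. What matters is that the real peaks stay put, and an Rw of 0.11 is good for a nanopowder.

Keep the polynomial setting near its default (rpoly of about 0.9 Å in PDFgetX3) and keep fitting from 1.5 Å. Your fit confirms anatase, provided the difference curve has no strong structured features, which could indicate some rutile or brookite.

For the size:

- Fix Qdamp and Qbroad using a standard such as Ni, Si or CeO2 measured in the same setup. Instrumental damping otherwise makes the crystallites look too small.
- Refine a spherical particle diameter (spdiameter in PDFgui). If the oscillations are still strong at 40 Å, extend the fit to 80 or 100 Å, as far as your resolution allows.
- If the diameter runs away or exceeds roughly 10 nm, use a Scherrer estimate from the (101) and (200) reflections, corrected for instrumental broadening.

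Report the result as an approximate coherent domain size, which may well be smaller than the supplier's particle size.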